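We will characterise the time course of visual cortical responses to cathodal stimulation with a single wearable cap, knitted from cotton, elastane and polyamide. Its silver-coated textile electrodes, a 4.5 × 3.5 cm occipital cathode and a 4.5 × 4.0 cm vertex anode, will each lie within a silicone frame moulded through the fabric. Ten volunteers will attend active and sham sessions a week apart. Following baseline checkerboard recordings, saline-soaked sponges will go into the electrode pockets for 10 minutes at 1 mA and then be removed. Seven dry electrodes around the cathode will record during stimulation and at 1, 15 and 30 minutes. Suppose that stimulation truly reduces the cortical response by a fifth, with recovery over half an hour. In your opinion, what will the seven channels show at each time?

I expect the seven channels to follow the true effect. Relative to baseline and sham, responses should be about a fifth smaller once the effect has developed during stimulation, similarly reduced at 1 minute, roughly a tenth smaller at 15 minutes if recovery is steady, and back near baseline at 30 minutes. Absolute amplitudes will vary with electrode position, and latencies need not change.

The main thing that could distort this picture is saline spreading through the knitted cap. Wet fabric could connect neighbouring recording electrodes to each other or to the cathode, altering their signals well after the sponges were removed. That requires a continuous wicking path, however, and the silicone frames are moulded through the fabric, sealing that path around each pocket. With sponges that are moist without dripping, the surrounding electrodes should stay dry and independent. The sham session also shares the wetting, as well as any habituation to the checkerboard.

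The recording made during stimulation will probably be the noisiest, because the current adds voltage offsets and slow drift. These are not locked to checkerboard reversals, so filtering and averaging should recover the response, provided the amplifier stays within range and the current ramps are excluded. Later recordings will be free of that artefact.

With ten volunteers, the early reduction will be easier to resolve statistically than the smaller one at 15 minutes, but the design suits the intended time course.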